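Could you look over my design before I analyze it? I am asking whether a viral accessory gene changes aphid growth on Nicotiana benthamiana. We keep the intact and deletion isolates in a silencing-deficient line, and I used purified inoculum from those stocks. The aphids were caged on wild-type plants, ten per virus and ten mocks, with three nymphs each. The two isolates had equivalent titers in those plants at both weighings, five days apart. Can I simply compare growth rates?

Yes, you can. The detail I checked was where your silencing-deficient line comes in. If aphids feed on such a line so that two viruses can be compared at equal titer, the mutation can alter the reason they grow badly. One treatment may put them off feeding while another is toxic, and the balance cannot tell these apart. That design needs feeding recordings and recovery tests to find which treatment resembles normal infection.

Your mutant only supplied inoculum. The aphids fed on wild-type plants in which the titers already agreed, so there is no substitute background to validate.

For each nymph, subtract the natural log of its first weight from that of its second and divide by five. Average the nymphs on each plant, giving ten independent values per treatment. Run a one-way analysis of variance, with intact versus deletion as the main contrast and each virus versus mock as supporting contrasts. A clear difference between isolates supports an effect of the deleted region on growth. If they look alike, use the confidence interval to say how large an effect you can exclude.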